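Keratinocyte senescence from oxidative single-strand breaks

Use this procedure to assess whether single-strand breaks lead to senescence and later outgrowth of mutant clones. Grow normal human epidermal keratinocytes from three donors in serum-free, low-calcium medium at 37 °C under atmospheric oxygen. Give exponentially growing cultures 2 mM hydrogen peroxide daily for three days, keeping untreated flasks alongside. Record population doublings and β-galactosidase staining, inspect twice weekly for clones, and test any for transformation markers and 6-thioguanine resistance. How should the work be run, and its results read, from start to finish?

Let's follow the peroxide from the bottle. Some is consumed by any pyruvate in the medium and some by cellular catalase and peroxidases, but we have no serum to help. The rest reaches iron in the cells and damages DNA, lipids and proteins. Repeated treatments that leave sparse keratinocytes alive and senescent generally need roughly tens to low hundreds of micromolar, so 2 mM is about ten to a hundred times too high.

Next we follow the breaks. So many form at once that PARP drains NAD and ATP, while oxidation disables glycolysis and mitochondria. Most cells will probably die after the first dose, and two more doses hit the survivors with fewer cells left to clear the peroxide. Could double-strand breaks also confuse the interpretation? At mild doses they are a tiny minority, although a few persistent ones can arrest a cell. At 2 mM they become a real concern, but killing spoils the experiment first.

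Now we follow the cells to the final count. Dead ones leave with the medium changes, so a flat doubling curve could pass for arrest, and β-galactosidase would describe only a selected remnant. Any later colony could come from a survivor that never senesced, and thioguanine resistance wouldn't tell us otherwise.

As written, we should expect largely dead cultures. We first titrate roughly 10 to 200 µM for each donor at fixed density and volume, counting attached and floating cells, and choose a dose giving lasting arrest with high viability. We check for a raised alkaline comet signal and XRCC1 foci, with little change in neutral comets or 53BP1. Then we confirm senescence by staining and loss of EdU incorporation, track arrested cells for outgrowth, and test clones for transformation markers and thioguanine resistance corrected for plating efficiency. Untreated keratinocytes also senesce and may yield clones, so support means earlier senescence followed by earlier or more frequent mutant outgrowth per viable cell.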